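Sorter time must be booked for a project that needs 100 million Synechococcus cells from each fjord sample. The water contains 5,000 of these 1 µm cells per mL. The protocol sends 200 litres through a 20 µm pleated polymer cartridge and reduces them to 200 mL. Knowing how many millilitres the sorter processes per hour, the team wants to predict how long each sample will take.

Follow the cells. Water of concentration C and volume V supplies CV cells. The prefilter passes a fraction p, and the concentrator returns a fraction k of those in volume v. The final concentration is therefore c = CVpk/v. Sorting N cells at volume rate q and yield y takes N/(cqy).

It is tempting to set p to one, since 20 µm dwarfs the cell. Yet fibres intercept small cells throughout the material, however it is folded. With p plausibly between a half and two thirds, sorting could take up to twice the predicted time.

To find the real value, count diluted culture before and after replicate runs at working flow. This gives R = cv/(CV) = pk. Do likewise with a 5 µm track-etched membrane. In R(cartridge)/R(membrane), k cancels, leaving the relative passage through the prefilters.

Seek a ratio near one, beginning with 35 µm pleated polypropylene and going coarser if necessary. That grade can equal the membrane, though the supporting evidence is slight. Remeasure R with 200 litres of fjord water, and book time using c = CVR/v.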